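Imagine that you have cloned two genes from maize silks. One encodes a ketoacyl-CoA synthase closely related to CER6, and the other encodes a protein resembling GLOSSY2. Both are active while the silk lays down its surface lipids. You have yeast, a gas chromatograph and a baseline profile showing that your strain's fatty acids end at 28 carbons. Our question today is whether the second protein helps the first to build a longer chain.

Most of you would reach for GAL1, add galactose and harvest two days later. You might well see more material, still ending at 28 carbons, and decide that the partner just increases production. But with maize proteins, that routine can miss an entire round of elongation.

So begin with the constitutive GPD promoter, glucose and 72 hours. Take those three as a package, because their separate contributions are unknown. Use high-copy plasmids, maintain selection and grow at 30°C. Choose a wild-type diploid, too. An elongase deletion haploid sounds cleaner, but it can express your genes and still show no extension.

What counts as a yes? You need a longer product in the pair that is missing with empty vector and with either gene alone. Check with standards that you could see a trace of 30:0 or beyond, score length apart from amount, and repeat in another diploid.

If you see nothing longer, call that ceiling provisional. Maize itself reaches about 34 carbons, so check your interpretation against plant mutants.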